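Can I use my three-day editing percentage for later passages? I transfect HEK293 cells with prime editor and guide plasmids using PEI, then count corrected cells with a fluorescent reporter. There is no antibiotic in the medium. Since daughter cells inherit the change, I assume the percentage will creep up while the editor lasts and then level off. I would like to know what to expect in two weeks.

Expect it to fall after about 72 hours, even if the edit has no effect on growth. Edited cells probably took up the most PEI and DNA, so they die or stall while their neighbors divide. The evidence is limited and that cause is unproven, so check your own culture.

Read it at 72 hours and every three days until it settles. Divide the final fraction by the first to get a retention factor for future runs under the same conditions.

To find the cause, sort positive and negative cells and let them recover. Mix the positives 1:1 with negatives and, separately, with parental cells, then read every three days for twelve days. If these mixtures hold while the original culture drops, delivery is the likely problem.

A gentler reagent should reduce the loss, though some may remain. You can also integrate a selectable editor and guide with piggyBac. Use the CAG promoter, because CMV can perform poorly once integrated. If editing is low after a week of selection, check editor expression before changing the guide.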